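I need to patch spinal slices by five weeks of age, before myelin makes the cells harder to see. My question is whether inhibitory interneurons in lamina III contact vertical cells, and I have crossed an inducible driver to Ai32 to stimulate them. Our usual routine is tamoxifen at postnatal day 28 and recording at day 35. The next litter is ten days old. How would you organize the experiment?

Keep the recording date, but give tamoxifen on day 14. With only a week of expression, a brief flash may shift a fluorescent cell by just a millivolt or two, so you would miss real contacts. Three weeks makes firing much likelier, although that estimate comes from only one driver.

Before patching vertical cells, record from the labelled interneurons at rest. Deliver 5 ms flashes at 0.1, 2 and 10 Hz with your mapping light, and score spike probability and jitter. Map at a dependable rate, and allow longer if even 0.1 Hz fails.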